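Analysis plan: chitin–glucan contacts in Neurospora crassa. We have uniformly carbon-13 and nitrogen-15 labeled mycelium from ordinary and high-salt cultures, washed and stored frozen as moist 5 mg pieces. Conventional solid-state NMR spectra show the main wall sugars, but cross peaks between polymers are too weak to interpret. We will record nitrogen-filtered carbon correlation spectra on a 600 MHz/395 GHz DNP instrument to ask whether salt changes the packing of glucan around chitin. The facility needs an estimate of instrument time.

The time request will rest on measured wall enhancement. Averaging time scales with the inverse square of sensitivity, so an enhancement of 1 instead of 30 costs roughly 900 times as long. Stirred mycelium can remain unenhanced however long it is mixed, probably because the radical cannot reach the densely packed polymers. Missing cross peaks would then say nothing about contacts.

Each piece will therefore be ground for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). About 3 mg will be packed, well hydrated, into a 3.2 mm sapphire rotor and cooled to about 100 K.

For each culture, we will measure ε = I(on)/I(off) at 99–105 ppm in matched carbon cross-polarization spectra, with microwaves on and off, and measure buildup on the same peaks. Our targets of about 30 and 3–5 seconds are provisional, since evidence across fungi is thin. Poor wall enhancement will prompt regrinding, or radical and microwave checks if the solvent is also unenhanced.

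Because packing is our question, we will compare conventional spectra before and after grinding. Long acquisitions will be booked only after these checks.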